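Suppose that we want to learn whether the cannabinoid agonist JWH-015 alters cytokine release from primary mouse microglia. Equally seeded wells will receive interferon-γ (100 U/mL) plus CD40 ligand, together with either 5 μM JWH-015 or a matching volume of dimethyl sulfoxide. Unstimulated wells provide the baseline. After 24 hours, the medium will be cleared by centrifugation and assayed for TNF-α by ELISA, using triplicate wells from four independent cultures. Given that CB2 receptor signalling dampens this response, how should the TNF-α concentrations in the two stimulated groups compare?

Interferon-γ primes microglia and raises their CD40 expression, so CD40 ligand should drive TNF-α well above the unstimulated baseline. JWH-015 activates CB2, which dampens this response, and over 24 hours less TNF-α should accumulate in the medium. Both stimulated groups receive the same solvent and start with the same number of cells.

One might wonder whether 5 μM is high enough to act through other targets or to harm the cells. It is well above the compound's nanomolar affinity for CB2, so some action elsewhere is possible, although extensive cell death is unlikely at this dose. Either way, additional suppression would push in the same direction as CB2 signalling. It would matter for assigning the whole effect to that receptor, but we are asking whether the compound changes release, with CB2's role already given.

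Averaging the triplicates and comparing treatments within each of the four cultures, we should find lower TNF-α with JWH-015 than with vehicle, probably still above the unstimulated baseline.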